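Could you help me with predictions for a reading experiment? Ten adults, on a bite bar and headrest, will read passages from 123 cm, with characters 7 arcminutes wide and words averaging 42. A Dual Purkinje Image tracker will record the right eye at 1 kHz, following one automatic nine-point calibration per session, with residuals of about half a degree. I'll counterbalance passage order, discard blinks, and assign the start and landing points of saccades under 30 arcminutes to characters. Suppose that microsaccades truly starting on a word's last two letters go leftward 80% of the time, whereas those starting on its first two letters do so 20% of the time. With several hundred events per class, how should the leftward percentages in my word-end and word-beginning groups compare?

Both groups will probably come out near 50% leftward, with most or all of the true 80% versus 20% contrast lost.

The tracker measures small displacements very precisely, so directions will be right. Assigning a starting letter, however, requires accurate absolute position, and your half-degree calibration error is 30 arcminutes, or more than four characters. Each two-letter zone is only 14 arcminutes wide. A word's beginning and end zones are centred about 28 arcminutes apart, and its end zone is only about 21 from the next word's beginning. Your labels will therefore be largely scrambled, leaving both groups with a similar mixture of events.

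More events won't fix this, because calibration errors persist within a session. Individual readers could even show spurious or reversed differences.

You need position errors below about one character. Follow the automatic calibration with a gaze-contingent refinement, in which readers align a marker of their estimated gaze with each target. Then recheck between passages and validate on independent points across the text area.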